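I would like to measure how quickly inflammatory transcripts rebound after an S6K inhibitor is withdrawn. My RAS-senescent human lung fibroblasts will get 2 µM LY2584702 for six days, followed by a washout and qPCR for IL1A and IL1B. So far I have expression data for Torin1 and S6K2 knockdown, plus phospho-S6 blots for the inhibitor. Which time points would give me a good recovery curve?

Most people would sample around the return of phospho-S6, expecting transcripts to climb back from Torin1-like lows. However, there may be almost no rebound to fit. LY2584702 silences that marker while reducing IL1A and IL1B only slightly, and removing either S6K reduces cytokines with the marker nearly intact. Before choosing times, measure the drug-versus-vehicle gap in split inductions. Use 20%, or 0.32 cycles, as a working guess, which requires about 9.5(s/0.32)² + 3 pairs, where s is the standard deviation of paired ΔCt differences. Attempt the washout only if that gap is clearly measurable.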